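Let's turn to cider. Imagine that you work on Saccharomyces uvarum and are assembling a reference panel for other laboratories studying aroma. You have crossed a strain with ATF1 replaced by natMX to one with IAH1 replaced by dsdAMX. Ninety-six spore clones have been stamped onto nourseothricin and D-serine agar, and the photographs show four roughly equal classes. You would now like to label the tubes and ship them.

Which half of each label would you bet on? Take the nourseothricin half. Growth on D-serine depends on nitrogen source and uptake, and it can be a much poorer guide to genotype. The evidence on how much poorer is slim, and you cannot assume a rate for this species, so you will measure it.

You may object that the classes came out equal. But swap some carriers for noncarriers, and they remain equal. Your parents behaved? They don't represent every background among their offspring. Stamp the plates again, and you can simply reproduce the mistake.

So before shipping, run colony PCR at IAH1 on every stock. Put one primer beside the locus, one in the cassette and one in the native gene, spaced so that band size identifies the allele. Run both parents and a water blank alongside. No band means repeat. Two bands mean restreak and check ploidy. Test growers and nongrowers alike, since either could mislead you, and settle conflicts from single colonies. For natMX, spot-check about thirty clones, extending to all if you confirm an error. Then print your labels.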